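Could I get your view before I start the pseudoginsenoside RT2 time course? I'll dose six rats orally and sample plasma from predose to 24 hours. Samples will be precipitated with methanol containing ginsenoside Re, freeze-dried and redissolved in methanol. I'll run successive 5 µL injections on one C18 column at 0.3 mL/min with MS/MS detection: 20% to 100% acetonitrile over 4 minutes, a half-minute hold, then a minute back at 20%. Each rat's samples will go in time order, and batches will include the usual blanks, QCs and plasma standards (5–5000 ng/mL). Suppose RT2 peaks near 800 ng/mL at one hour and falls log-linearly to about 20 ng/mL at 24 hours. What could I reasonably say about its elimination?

With samples injected in time order, I first wonder whether carryover could prop up the tail. But each late sample follows one only a few times more concentrated, so even 1% carryover would add just a few percent, and your blanks would reveal anything serious. The final 20 ng/mL is also four times your lowest standard.

Going from 800 to 20 ng/mL is a fortyfold fall, or about 5.3 halvings in 23 hours, which defines the slope well. You can reasonably report apparent first-order elimination after oral dosing over this range, with a rate constant near 0.16 per hour and an apparent terminal half-life of about 4.3 hours.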